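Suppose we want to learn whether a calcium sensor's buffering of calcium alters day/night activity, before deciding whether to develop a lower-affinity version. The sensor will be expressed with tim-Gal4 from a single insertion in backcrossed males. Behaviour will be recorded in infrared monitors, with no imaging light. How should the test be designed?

Excitation light might reset the clock, but none will be used.

The subtler issue is that one property is being tested by installing a whole molecule, and installation can have effects of its own. A prime editor's nicking enzyme, for instance, can lower a reporter's protein just by being targeted to its gene, without editing and for unknown reasons. Here, making the sensor could be mistaken for buffering calcium, prompting a useless redesign.

With tim-Gal4, even unrelated proteins can shift day/night activity while period and rhythm strength stay intact, and driver-only and UAS-only flies cannot reveal this. Drive lacZ and luciferase as well, matching background, copy number and insertion site. Record them with the sensor and all parental controls, about 32 flies each. Require the sensor to differ from both unrelated proteins and its parents. Blame buffering only if it also differs from a calcium-binding mutant expressed at a comparable level.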